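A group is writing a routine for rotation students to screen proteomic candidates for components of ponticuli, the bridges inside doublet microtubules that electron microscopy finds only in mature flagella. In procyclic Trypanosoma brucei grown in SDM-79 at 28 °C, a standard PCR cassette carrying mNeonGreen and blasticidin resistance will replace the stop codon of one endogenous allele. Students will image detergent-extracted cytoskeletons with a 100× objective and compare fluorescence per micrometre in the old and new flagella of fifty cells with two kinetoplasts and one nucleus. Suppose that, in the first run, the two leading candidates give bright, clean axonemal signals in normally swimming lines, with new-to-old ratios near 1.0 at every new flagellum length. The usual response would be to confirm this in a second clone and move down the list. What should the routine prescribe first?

A ratio near 1.0 seems to say that these proteins arrive as the axoneme is built, whereas a ponticulus component should arrive late. Before accepting that, I would ask what else could erase the difference. Soluble protein is an unlikely cause, since you extract it and see clean axonemes. Confusing old with new flagella would not make unequal signals equal in every cell, and short new flagella are unmistakable. A bulky tag might hinder entry into the doublet lumen, but that should weaken or delay the signal, and yours is bright from the start. Normal swimming argues against gross damage, though it says nothing about timing.

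Now consider the message the cell has to work with. Trypanosomes transcribe genes polycistronically and control their expression largely after transcription, much of it through the 3′ untranslated region. A standard cassette inserted at the stop codon separates the coding sequence from that region and supplies a generic one. If ponticuli appear late because their components are made only in a restricted part of the cell cycle, the tagged allele could now be supplying protein throughout flagellum growth. That protein would meet open, growing doublets with vacant binding sites, and could load immediately. You would see a bright, correctly placed signal with a ratio of 1.0 at every length, even from a true component.

This is only a risk. The candidates may be ordinary axonemal proteins, or may be in place before the bridges become visible. But a second clone would carry the same replacement and reproduce the result either way, and the same blind spot would apply all the way down your list.

I would therefore prescribe first retagging both candidates so that the native 3′ untranslated region is retained, most simply at the endogenous N terminus, and repeating the same measurement. Enrichment in the old flagellum would keep a candidate and make that design the default, while another ratio near 1.0 would justify moving on. I am confident in that order, though not that either candidate will be rescued.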